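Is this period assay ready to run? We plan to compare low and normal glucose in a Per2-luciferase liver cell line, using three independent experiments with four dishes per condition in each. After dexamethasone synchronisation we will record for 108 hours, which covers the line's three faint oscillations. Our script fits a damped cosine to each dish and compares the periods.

Best answer: All your uncertainty comes from repeating one calculation on more dishes. An error built into a calculation recurs each time, so results can cluster tightly around a misleading value. In dim retinal images, for instance, fluorescence lifetimes come out longer when photons are pooled by cell than by small pixel patches, although both fits pass the usual checks.

Your fixed choice is the cosine. Microscopists can keep to one method across groups, but that won't be enough for you. With weak rhythms, the treatment effect itself can be significant in opposite directions under different estimators, probably because the cycles change shape. Your script would present either answer as settled.

Keep the bench protocol and extend the script. Subtract a centred 24-hour moving average, smooth over three hours, and use hours 24 to 96 throughout. Alongside the fit, calculate periods from peaks, troughs, rising crossings and falling crossings. For each, run 10,000 label permutations within experiments and apply a Bonferroni correction. Report all five differences, and leave the direction unresolved if significant ones disagree.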